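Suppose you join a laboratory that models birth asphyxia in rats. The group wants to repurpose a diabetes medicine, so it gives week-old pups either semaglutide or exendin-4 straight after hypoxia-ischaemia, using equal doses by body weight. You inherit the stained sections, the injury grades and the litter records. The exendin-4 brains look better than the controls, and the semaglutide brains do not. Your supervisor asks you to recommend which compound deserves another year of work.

Before you choose, find out what happened to the animals' blood sugar. Equal doses need not be equally tolerable. In injured newborn mice, semaglutide can produce hypoglycaemia within half an hour and sustain it for a day or more, at a dose where exendin-4 does not. An injured brain short of fuel fares worse, so ranking the sections alone could make you discard a useful drug.

Begin by sampling glucose before injection, then at 30 minutes, 2 hours and 24 hours, for both drugs and vehicle. Use injured rats, because healthy ones may cope perfectly well. Next, tally deaths in each group. If dead pups were given the worst grade, show the survivors separately too.

Should glucose drop, give 2 mg/g by mouth and measure again to see whether more is needed. Then titrate each compound independently, making sure you go downwards. Semaglutide is long-acting, so start with single injections across roughly 0.1–0.5 µg/g. You are looking for protection with normal glucose and no extra deaths.

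Someone will suggest that semaglutide never reached the brain. Test that by measuring brain cAMP, an indirect marker, 30 minutes after intraperitoneal injection. Someone else will suggest injecting under the skin, but hypoglycaemia can occur by that route too.

Now set up six groups: vehicle, the original dose and the lower dose, each with and without glucose. If supplementation lets the original dose outperform vehicle plus glucose, you have support for a masked benefit. Take temperatures once the pups are back with their mother, since cooling could flatter the drug.

Remember that these amounts rest on limited mouse evidence. The causal role of hypoglycaemia is probable rather than proven, and rats may respond differently, so let your own readings decide. If they stay normal, turn to exposure, timing and statistical power.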